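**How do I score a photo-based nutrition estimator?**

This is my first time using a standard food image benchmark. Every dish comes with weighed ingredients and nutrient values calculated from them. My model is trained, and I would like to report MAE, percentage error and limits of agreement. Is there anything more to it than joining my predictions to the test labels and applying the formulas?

**Best answer**

Yes, first find out whether the labels describe possible meals. Official datasets can contain recording mistakes, and when a salad is listed at several kilograms, a model predicting a normal portion looks erratic and biased low. Fewer than one bad dish in a hundred can raise MAE noticeably and make the limits up to ten times wider.

Before joining anything, examine each target's spread and extremes. Then go down to the ingredients: is each amount reasonable for that food, and do they sum to the stated mass? Open the photo whenever something looks odd. Edit a weight only if evidence independent of your model supports it, and regenerate all that dish's totals. Keep true large portions, drop records beyond repair, and maintain a change log.

Now run your formulas on the untouched labels and again on the repaired ones. For differences d (predicted minus reference), use MAE = mean(|d|), percentage error = 100 × MAE / that version's mean reference, and limits = mean(d) ± 1.96 × SD(d). Give readers both results and the number of dishes affected. A bad prediction alone is never grounds for deleting a dish.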